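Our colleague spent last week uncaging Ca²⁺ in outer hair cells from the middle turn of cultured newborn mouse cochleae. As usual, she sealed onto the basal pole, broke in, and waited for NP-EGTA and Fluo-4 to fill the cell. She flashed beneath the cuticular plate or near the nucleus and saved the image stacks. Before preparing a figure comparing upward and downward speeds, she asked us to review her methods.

The figure should wait for measurements from intact cells. Her pipette washed out native buffers and remained a reservoir of unspent NP-EGTA, itself a Ca²⁺ chelator. Every downward signal was therefore heading into a probable sink. This arrangement can slow both directions and make downward spread look about half as fast as upward spread. The mechanism is inferred from limited evidence, but repeating without the electrode will test whether her answer holds. Patching at mid-cell is untested and would leave the reservoir in the path.

She should bathe fresh explants in DMEM containing 20 µM NP-EGTA AM, 20 µM Fluo-4 AM, and 250 µM sulfinpyrazone for 40 minutes at 37°C. Imaging at room temperature should directly follow three washes in L-15. A 5 µm UV spot lasting about 5 ms is a good start, prolonged only enough to register at the distant end.

She can then regress distance on the half-rise time of baseline-normalized fluorescence. Losing known concentrations is the smaller problem, provided she compares equally sized responses from cells loaded together.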